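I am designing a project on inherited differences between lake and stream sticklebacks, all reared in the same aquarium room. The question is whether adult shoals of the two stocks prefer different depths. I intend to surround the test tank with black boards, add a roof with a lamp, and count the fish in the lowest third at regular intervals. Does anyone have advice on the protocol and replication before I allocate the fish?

Allocate fish for an uncovered comparison too, since a depth difference between genetic groups can depend on what surrounds the tank. Enclosing adult zebrafish lessens or erases the severe bottom-dwelling of nrxn2 mutants and brings out surface-dwelling in nrxn1 mutants. Wild types show no obvious shift, so a steady reference group is no protection. Other lines, such as nrxn3, look normal either way. Your sticklebacks could fall on either side of that divide, and I would adapt the zebrafish procedure to find out.

1. Decide how large a difference in zone occupancy would matter biologically.
2. Assign about four shoals of ten from each stock to each setting as a starting point. If you must reuse shoals, send half through the enclosed setting first and half through the exposed setting first.
3. Keep the same transparent tank and water depth throughout, so that neither is confounded with the surroundings.
4. For exposed sessions, stand it uncovered in the centre of the room under roughly 400 lux of ceiling light, with a light panel 40 cm behind. For enclosed sessions, use your boards and roof with steady overhead light.
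5. Give each shoal five minutes to acclimatise, then film it from the side for ten minutes.
6. Count fish in every third of the water column. Your proposed count treats midwater fish and fish pressed against the surface as identical.
7. Reduce the counts to one proportion per zone per shoal. Calculate lake minus stream in each setting, then the difference between those gaps, all with confidence intervals.
8. Report both settings. Describe the stocks as alike only if both sets of intervals exclude your chosen difference.

Make the boards removable, and keep both settings in the project until you can rule out a meaningful change in the gap between stocks.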